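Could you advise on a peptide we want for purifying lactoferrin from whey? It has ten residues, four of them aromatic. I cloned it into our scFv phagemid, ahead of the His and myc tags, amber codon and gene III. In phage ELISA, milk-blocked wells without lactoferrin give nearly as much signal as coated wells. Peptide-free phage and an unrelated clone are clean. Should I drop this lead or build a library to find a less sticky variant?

First retest the same peptide on a minimal spacer. Antibody vectors often put about 25 residues between insert and p3, and a hydrophobic peptide combined with that linker can bind blocked wells even when the peptide itself is selective. Your controls lack that combination, so they cannot exclude it. Extra blockers would still test the same fusion.

1. Delete the tags and amber codon by inverse PCR, leaving signal peptide, peptide, three alanines and p3. Anti-phage detection needs no tag. Do not add a flexible linker.
2. Prepare long and short versions, plus peptide-free phage from both vectors. Match virion concentrations and run dilution series on lactoferrin and milk-only wells.
3. If background falls while lactoferrin binding persists, keep the peptide and the short vector. If background remains, investigate binding to plastic or milk components. Lengthen the spacer only if target binding is lost.
4. Only then consider a library. Fix essential residues and randomize tolerant ones. Hold the first residue constant, as glycine if tolerated, to limit signal cleavage bias.
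5. Run two independent single-round selections to limit growth bias. Deep-sequence input and eluates, and rank whole peptides by eluate frequency divided by input frequency. Confirm reproducible hits by ELISA, since enriched clones can bind poorly.
6. Check selectivity with synthetic peptides on your purification resin. Include the original lead, because rankings can reverse between formats.

The evidence for this spacer is narrow, and it is unclear whether length, tags or the amber codon matters. Treat three alanines as a starting point, and let step 2 settle it for your peptide.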